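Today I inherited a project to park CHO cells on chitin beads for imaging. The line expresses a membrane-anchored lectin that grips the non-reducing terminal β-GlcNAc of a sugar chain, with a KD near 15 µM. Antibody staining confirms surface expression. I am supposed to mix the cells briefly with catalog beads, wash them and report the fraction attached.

The terminal specificity catches my eye. A bead full of chitin may expose too few chain ends for a cell to grip several at once, so it could stay bare despite good expression. I will nick some beads with chitinase to create ends, stopping while they are intact, and rinse out the enzyme and competing sugars. Then I will compare expressing and parental cells on both nicked and untouched beads. Carrying this idea from yeast to CHO cells is an extrapolation, so I need to see a gain specific to the expressing line.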